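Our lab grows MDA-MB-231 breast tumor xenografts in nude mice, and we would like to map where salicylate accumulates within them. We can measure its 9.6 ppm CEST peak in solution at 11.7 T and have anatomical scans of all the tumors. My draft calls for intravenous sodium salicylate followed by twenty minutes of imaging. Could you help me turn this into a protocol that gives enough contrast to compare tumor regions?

The most useful change is to pilot aspirin DL-lysine beside sodium salicylate. Giving the molecule you detect sounds like the route to the largest signal, but a rapidly converted precursor can beat it. Aspirin has no 9.6 ppm peak of its own, but becomes salicylate within minutes in blood and liver. In healthy mouse kidneys, it can yield around three times the contrast. That figure is tentative, and an advantage in tumors is not established, so let an equimolar comparison decide.

1. Make fresh 300 mM solutions in sterile water. For aspirin DL-lysine, that takes about 98 mg/mL.
2. Verify that your mice tolerate 100 µL, which carries roughly 240 mg/kg of aspirin. Dilution is costly: expect to lose about half the tumor contrast at 200 mM and three quarters at 150 mM.
3. Obtain a B0 map, unsaturated M0 references and predose images at ±9.6 ppm, applying 6 µT for 3 seconds in each 10-second repetition.
4. Deliver 100 µL intravenously and cycle between the offsets for 60–70 minutes. Twenty minutes is too short. With the aspirin salt, look for tumor enhancement of around 6% at one hour.
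5. Map ST = 1 − Mz(+9.6 ppm)/M0, with Mz the saturated intensity, then subtract each voxel's mean predose value.
6. Apply a moving average against motion, beginning near 20 images and trimming it if the pilot uptake curves are distorted.
7. Confirm that muscle remains close to its starting level, then adopt whichever agent enhances the tumors more.

Do not read bright regions as high cyclooxygenase activity, since most of the aspirin is probably converted outside the tumor. If chemical identity is important, use mass spectrometry on excised tissue to check for 2,5-dihydroxybenzoate, which overlaps slightly from 8.5 ppm. To investigate any difference between the agents, include T1 correction and mice given only lysine.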